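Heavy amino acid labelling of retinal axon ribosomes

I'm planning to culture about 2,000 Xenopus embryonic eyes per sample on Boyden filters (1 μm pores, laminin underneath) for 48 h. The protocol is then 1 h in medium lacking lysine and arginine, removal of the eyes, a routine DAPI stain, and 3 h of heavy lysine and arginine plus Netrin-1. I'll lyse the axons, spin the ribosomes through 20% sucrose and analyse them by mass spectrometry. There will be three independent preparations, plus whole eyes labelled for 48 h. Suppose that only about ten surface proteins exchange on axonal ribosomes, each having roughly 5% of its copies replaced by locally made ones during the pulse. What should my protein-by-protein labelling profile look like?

Let's start with what heavy labelling relies on. It was developed in cultured cells whose amino acids come mainly from the medium, whereas embryonic Xenopus cells also digest yolk. That could dilute the label considerably in whole eyes. However, the yolk lies mainly in the cell bodies, which we remove before the pulse, and thin, starved axons should take up label quickly. Recycling may trim our signal, but it should affect the exchanging proteins similarly and preserve the pattern.

Could stray cell bodies supply conventionally assembled ribosomes? A soma holds far more ribosomes than an axon, but 1 μm pores, eye removal and the DAPI check make substantial carryover unlikely. If only a few percent of somatic ribosomes are new after 3 h, somata would need to supply most of our sample to approach 5% labelling. They would also label proteins broadly across each subunit, so they would not imitate ten selected ones. We do need the DAPI check done live or on a sister filter, since fixed axons cannot translate.

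We should therefore see about ten surface proteins standing above a near-zero baseline formed by the other seventy or so. Their heavy fractions should be at or somewhat below 5%, corresponding to a heavy-to-light ratio of at most about 0.05. With so little material, some weak heavy peaks may go undetected, so missing values should not be scored as zero. The 48 h whole eyes should show much stronger, broader labelling, including core proteins, as expected from nucleolar assembly.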